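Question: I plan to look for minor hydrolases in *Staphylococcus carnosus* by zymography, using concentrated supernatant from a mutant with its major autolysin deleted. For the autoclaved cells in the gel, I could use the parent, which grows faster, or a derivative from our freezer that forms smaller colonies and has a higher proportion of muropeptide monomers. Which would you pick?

Best answer: People usually fear that the major autolysin's bands will mask everything, but your deletion removes them.

Think instead about how much must happen after the activity before you see anything, since each added requirement loses true positives. Bacterial stickiness, for example, can go unnoticed in settling tests, which also require cells to find each other and sink.

Your added requirement is that nicked wall actually dissolves, so the parent could yield too few bands. In *Enterococcus faecalis*, less cross-linked cells expose an enzyme missed on normal walls, probably because they fall apart more readily. That evidence is narrow, so treat it as a suspicion for your species.

Pick the derivative. More monomers means fewer cross-links, and staying in one background avoids strain differences that can hinder digestion. Autoclave exponential-phase cells and acid-strip half: removing teichoic acids can make staphylococcal walls more digestible, but some hydrolases need wall polymers. Cast each at roughly 0.2% weight/volume beside identically treated parental cells. If weakening helps, the derivative should show additional bands.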